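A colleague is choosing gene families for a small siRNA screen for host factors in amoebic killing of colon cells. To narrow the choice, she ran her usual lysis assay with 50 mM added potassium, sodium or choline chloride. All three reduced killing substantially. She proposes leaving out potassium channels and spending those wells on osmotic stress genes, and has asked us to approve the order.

Hold the order, because this plate cannot exclude potassium channels. At 50 mM, the comparison salts can protect enough to mask a severalfold greater potency of potassium.

She should first test all three in doubling steps from roughly 1.5 to 50 mM, alongside potassium sulfate at half the molarity, and fit half-inhibitory concentrations against added cation. If both potassium salts act at similar concentrations, reliably below those of sodium and choline, the channels belong in the screen. Silencing will then test whether the effect lies in the host.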